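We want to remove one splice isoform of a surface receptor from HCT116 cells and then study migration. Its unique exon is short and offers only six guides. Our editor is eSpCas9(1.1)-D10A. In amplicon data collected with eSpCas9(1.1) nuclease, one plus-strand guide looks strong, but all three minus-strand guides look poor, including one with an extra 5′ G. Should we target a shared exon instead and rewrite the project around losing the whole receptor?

Switching now could sacrifice your isoform question over an exon that is perfectly editable. Your data describe single guides making double-strand breaks. With the matching D10A nickase, a poor performer can be half of a very effective pair, and your strong guide is a promising partner.

Before rewriting anything, assemble all opposite-strand, PAM-out combinations spaced up to about 100 bp. Keep the guide with the extra G, although the evidence is less certain if that G mismatches the target. Deliver each combination with eSpCas9(1.1)-D10A on three independent occasions, alongside a non-targeting control and each guide alone, at equal total DNA.

Record transfection near day 3 and isoform knockout near day 10. Subtract background from the knockout fraction, then divide by the transfected fraction. Repeat the best pairs and sequence across both nicks, checking that the deletions spare what the other isoforms need.

If a pair works reproducibly, keep your project. That outcome is not assured, so if all are weak, compare ordinary or Sniper D10A. Only then consider the shared exon.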